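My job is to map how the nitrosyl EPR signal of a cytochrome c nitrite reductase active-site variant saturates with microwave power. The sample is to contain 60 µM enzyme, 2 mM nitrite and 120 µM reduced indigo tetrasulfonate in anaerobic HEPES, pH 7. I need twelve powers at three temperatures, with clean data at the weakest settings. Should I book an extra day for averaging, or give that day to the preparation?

Averaging is the sensible choice if the tube already holds all the spins it can. But I'd be maintaining a reversibly bound state on a small, fixed budget of reagent. A state like that is continually lost and remade, and when the budget is gone it dwindles. The other way to hold it up is mass action, by surrounding it with whatever it releases.

What this heme releases is NO, and my budget is two dye molecules per enzyme. If the variant leaks, I'd get a half or a third of the possible signal and blame the spectrometer for noisy low-power points. Recovering that by averaging takes four to nine times as many scans. Freezing quickly wouldn't beat the leak either, because variants can take more than an hour to accumulate the nitrosyl. The likely reason is that an unfavourable reduction is drawn along by slow departure of the proximal ligand.

The day goes to the preparation, then. Excess NO donor, added after reduction, opposes the dissociation and should raise occupancy two- to threefold, to about full. I'll make 20 mM DEANO in anaerobic dilute NaOH, at pH 11 or above. After 30 minutes with nitrite and dye, I'll bring the sample to 1.8 mM DEANO, allowing for dilution, cap it for 60 minutes and freeze anaerobically. Before starting the power series, I'll compare it with a portion frozen just before the addition, looking for greater intensity with nearly the same line shape.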